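In some inbred fruit fly stocks, about half the eggs never hatch. Make a mutant from such a stock, compare it only with its parent, and you may decide that the mutation in mothers does their embryos little harm. Yet the two sets of embryos can be failing at different stages.

Now take wheat. Geneticists locate a DNA marker by asking whether it vanishes in a line missing the end of a chromosome. One standard line keeps some markers that it should have lost, possibly because they have moved to another chromosome, so they get mapped too near the centre.

In each case, a trusted reference has biology of its own, and that biology ends up in the answer.

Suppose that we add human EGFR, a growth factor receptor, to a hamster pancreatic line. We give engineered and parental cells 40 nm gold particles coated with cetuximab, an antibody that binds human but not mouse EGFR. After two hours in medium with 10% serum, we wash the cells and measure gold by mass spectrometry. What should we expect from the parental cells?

Those cells are our reference, and we have assumed them empty, just as the wheat line was assumed to lack its markers. Anything a reference retains can give real signal that passes for background. Hamsters have their own EGFR, and a fact about mice cannot tell us whether the antibody binds it. So expect some nonspecific uptake, possibly with receptor-mediated uptake on top. Call it all stickiness, and you may underrate your targeting.

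Parental hamster cells aren't necessarily EGFR-negative. One kidney-derived line stains with an anti-human EGFR antibody and gives a cetuximab-blockable signal around 1% of its engineered counterpart's, probably through hamster EGFR. For our cells and our gold, that is only grounds for suspicion. So give both lines vehicle, particles, and particles with excess free cetuximab, added an hour ahead and left in. Use each line's blocked reading as its background, and see whether the parental signal falls before you call it nonspecific.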